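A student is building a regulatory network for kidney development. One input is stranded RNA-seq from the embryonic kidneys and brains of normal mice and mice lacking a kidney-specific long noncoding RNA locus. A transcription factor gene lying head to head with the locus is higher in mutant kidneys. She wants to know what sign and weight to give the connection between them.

**1. The usual approach turns the fold change into a repressive connection, but this can mistake RNA created by the deletion for lost regulation. How?**

Removing DNA removes termination signals on both strands. A promoter outside the deletion may keep firing, and its transcript then travels farther than normal. The head-to-head arrangement is no safeguard, because an unannotated antisense RNA that used to stop within the locus points toward the transcription factor gene. If it now enters that gene, counts rise without any activation of the gene's promoter.

**2. What should she do before assigning a weight?**

Above all, she should view uniquely mapped kidney coverage for each strand and genotype through both flanking genes, scaled to show faint intergenic signal. In wild type, she should locate real starts and ends, using CpG islands as hints to upstream or antisense promoters. Any transcript whose start survives and whose end is deleted must be followed in the mutant to see whether it fades before the neighbor.

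Next she should test strand-specific counts between genotypes in two shared windows: promoter to first breakpoint, and second breakpoint to neighbor. Dividing reads by window kilobases and by millions of mapped reads shows whether the extension is abundant enough to explain the gain. De novo assembly can reveal transcripts joining the deletion junction to the neighbor, and long reads can confirm them. Finally, she should inspect brain. A change where the surviving promoter is silent suggests DNA effects, dissection, staging or linked background.

**3. What belongs in the network?**

With readthrough, she should record an allele effect and leave the connection unresolved. Restoring a terminator would test causation. With good coverage and no extension, a provisional connection is reasonable, although it could reflect the RNA, its transcription or a DNA element. Evidence on this artifact is too thin to supply a standard correction to the weight.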